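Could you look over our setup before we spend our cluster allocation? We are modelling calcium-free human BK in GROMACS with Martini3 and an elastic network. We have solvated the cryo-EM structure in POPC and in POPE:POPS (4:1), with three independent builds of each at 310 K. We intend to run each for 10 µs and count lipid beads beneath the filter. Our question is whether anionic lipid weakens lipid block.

Add a water-excluded version of each membrane. Calcium-free BK usually dewets atomistically, but your model may stay wet. A composition effect in that wet pore can vanish once water is excluded and lipids enter more freely.

1. Delete the cavity water and repel only water beads with V = ½k(R − r)² for r < R. Measure r from the centre of a ring of pore-lining backbone beads.
2. Use a spherical flat-bottomed position restraint with radius −1.1 nm, setting every water's reference coordinates to that centre. Adjust the radius and k until just the cavity remains dry.
3. Give wet and dry builds the same backbone restraints, about 1 kJ/mol/nm², and verify alignment. Keep your planned sampling for each.
4. Count water, headgroups, tails and distinct lipids in a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm.
5. Report the membrane difference for each hydration state, and add pure POPE before crediting charge.

Treat wet as intermediate and dry as fully closed only tentatively. The evidence is sparsely replicated, so inspect your own water counts.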